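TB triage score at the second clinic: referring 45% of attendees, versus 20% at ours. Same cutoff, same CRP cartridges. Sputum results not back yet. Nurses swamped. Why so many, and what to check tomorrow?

My best bet is that the second clinic sees different patients. More untreated HIV, later presentation or a wave of other infections would all raise CRP, with or without more TB. Next likeliest is a difference in scoring, such as looser symptom questions, blanks counted as positive, or only unwell attendees being tested. A reader or sampling problem comes third.

Tomorrow, pull about 50 consecutive records from each clinic and compare CRP and each other score item. Recalculate ten scores by hand, checking units and how results like "<5" were entered. If one question explains the gap, watch a few intakes and agree on the wording. If CRP does, run controls and five to ten of the same samples on both readers, and watch the capillary filling. Disagreement calls for retraining or a replacement reader, while agreement points to the patients.

Keep the cutoff for now, since raising it could miss TB. To relieve the nurses, borrow someone for sputum collection and paperwork, and see the sickest, those with HIV and the highest scorers first.

Chase the sputum results too. Similar or higher positivity among those referred would mean the clinic needs more hands. If it is much lower, test a sample of people below the cutoff as well before considering a local threshold.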